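What else did your construct lose when you edited it? Users who replace trypsinogen's leading segment, so that a different protease will switch it on, can get less protein and less activity. The segment possibly assists folding too, and a good cleavage site takes the blame. Any part edited for one purpose may be serving another.

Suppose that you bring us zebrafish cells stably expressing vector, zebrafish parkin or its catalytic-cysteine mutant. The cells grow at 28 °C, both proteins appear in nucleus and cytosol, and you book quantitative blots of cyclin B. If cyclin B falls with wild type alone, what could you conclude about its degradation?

Your comparison assumes that the edited part has a single use, and would hide any second loss inside the first. The cysteine corresponds to the leading segment, and its additional service may be supporting transcriptional repression. You could therefore claim degradation where parkin simply reduces synthesis.

Human parkin C431S impairs cyclin mRNA repression in glioblastoma cells. We can only suspect this in fish, but your blot would establish no more than a need for that residue.

As with trypsinogen, keep the part, although here you must also separate two activities. We recommend adding an N-terminal nuclear export signal to intact parkin. Confirm nuclear depletion, match wild-type abundance, and submit RNA from every line. If the fusion lowers the protein without lowering its mRNA, degradation is likely. If both recover, repression is favoured, but measure half-life, since export would also prevent nuclear degradation.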